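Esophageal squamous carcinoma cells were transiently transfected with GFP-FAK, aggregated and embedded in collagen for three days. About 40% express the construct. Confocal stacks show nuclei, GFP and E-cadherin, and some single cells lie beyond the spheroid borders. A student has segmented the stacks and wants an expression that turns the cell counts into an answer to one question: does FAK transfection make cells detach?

Consider what can cause a cell to leave. It has a background probability c of detaching. Living among FAK-expressing cells adds an amount e, through shared junctions, matrix or medium. Expressing FAK itself adds a further amount i, which may be negative and includes any difference in how the cell responds to its surroundings.

A negative cell therefore detaches with probability c + e, and a positive cell with probability c + e + i. With 40% positives, the population detaches at c + e + 0.4i.

Subtracting negatives from positives leaves only i. The exposure term has canceled, however large it was. Yet the change caused by transfection is e + 0.4i. If exposure promotes escape and expressing cells resist half of that push, then i = −0.5e. The internal comparison gives −0.5e while the true overall change is +0.8e, so even the sign is wrong.

Recovering e requires cells that were never exposed. Grow separate GFP-only spheroids of the same size and transfection efficiency. Define D as detached cells divided by counted cells. Because cells that take up DNA may have their own background rate, subtract like from like:

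- The overall effect is D(all, FAK) − D(all, control).
- The effect in negatives is D(negative, FAK) − D(negative, control), which estimates e.
- The effect in positives is D(positive, FAK) − D(positive, control), which estimates e + i.

These differences remain defined even when no control cells detach. Calculate them for each independent transfection and report the overall effect first.

The same algebra applies to junctional E-cadherin. Make the three subtractions within interior, edge and detached positions, using identical imaging settings and no scaling to adjacent negatives.

This derivation assumes that negative cells never expressed FAK. Evidence for its action on neighbors is mostly qualitative and leaves transgene loss open. Test the assumption by mixing labeled, never-transfected cells with each set of transfectants and scoring the labeled cells.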